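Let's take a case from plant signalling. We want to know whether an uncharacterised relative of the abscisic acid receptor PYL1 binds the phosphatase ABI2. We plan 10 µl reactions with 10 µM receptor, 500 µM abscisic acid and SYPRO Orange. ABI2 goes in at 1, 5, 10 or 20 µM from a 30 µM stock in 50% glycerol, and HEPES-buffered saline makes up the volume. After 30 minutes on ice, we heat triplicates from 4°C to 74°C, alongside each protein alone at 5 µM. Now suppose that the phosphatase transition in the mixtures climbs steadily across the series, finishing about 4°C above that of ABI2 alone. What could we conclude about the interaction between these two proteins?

The dye reports unfolding, so anything that stabilises ABI2 will raise its transition, including the solvent it arrives in. Your four additions take about 0.33, 1.7, 3.3 and 6.7 µl of stock, giving roughly 2%, 8%, 17% and 33% glycerol. The ABI2-only control contains just 8%. An extra 25 percentage points of glycerol can readily stabilise a protein by several degrees, so you could see this whole climb with no binding at all.

ABI2 concentration could itself affect melting, but a rise would generally require self-association, and aggregation more often lowers the apparent transition. That is a much weaker explanation than glycerol.

The direction of the trend also fits binding poorly. With receptor fixed at 10 µM, the fraction of ABI2 bound should be greatest at the low concentrations. At 20 µM, at least half would be free in a one-to-one interaction, yet that is where your shift is largest.

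The climb is most likely glycerol stabilisation, and it neither establishes nor excludes an interaction. Exchange ABI2 into the assay buffer or equalise glycerol in every well. Then hold ABI2 at 5 µM and titrate the receptor, with and without abscisic acid, against matched single-protein controls. A receptor-dependent shift under those conditions would support binding.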